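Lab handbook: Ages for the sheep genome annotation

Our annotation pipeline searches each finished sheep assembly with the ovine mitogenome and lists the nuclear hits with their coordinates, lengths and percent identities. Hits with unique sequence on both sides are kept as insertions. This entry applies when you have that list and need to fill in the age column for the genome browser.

1. Use each hit's flanks to extract the same locus from independently built sheep assemblies. Correct placement does not validate the bases inside.
2. Score all copies against one mitogenome, joined to itself to allow for circularity. Orthologues should score almost alike, and usually do.
3. Hold back any copy several points above its counterparts. Mitochondrial reads are thought to overwrite some insertions during assembly, and a rise from 90% to 98% cuts the apparent age roughly fivefold.
4. Reconstruct disputed or unmatched copies from flank-anchored long reads or amplicons, because only corroborated sequence should receive an age.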